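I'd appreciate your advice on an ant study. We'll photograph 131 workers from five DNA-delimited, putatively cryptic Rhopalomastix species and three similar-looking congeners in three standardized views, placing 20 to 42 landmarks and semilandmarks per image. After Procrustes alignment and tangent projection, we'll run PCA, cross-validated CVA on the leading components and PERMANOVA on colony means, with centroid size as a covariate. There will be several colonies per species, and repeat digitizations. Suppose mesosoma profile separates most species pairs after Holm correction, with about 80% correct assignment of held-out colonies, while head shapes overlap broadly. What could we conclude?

The species labels come from DNA, so testing shape against them is not circular. Colony means and held-out colonies also prevent nestmate resemblance from masquerading as species separation.

One possible concern is distortion from projecting curved shape space onto a plane. The relative error grows approximately with the square of Procrustes distance. For similar congeners, distances of roughly 0.1 or less imply errors below about 1%, far too small to produce this separation.

A second is that the three other congeners could account for most of the success. Eight species give 28 pairs, of which only ten lie within the cryptic five, so a majority could be significant without any cryptic pair separating. However, with reasonably balanced sampling, perfect assignment of the three congeners and guessing among the five would yield only about 50% accuracy. Reaching 80% implies substantial discrimination within the cryptic group, and the confusion matrix will show where.

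The results would support real differences in mean mesosoma profile among most of these species, beyond the fitted effect of size, with the profile more useful for identification than head shape as measured here. Those putatively cryptic pairs that separate are subtly distinguishable morphologically, which independently corroborates their DNA delimitation. About 80% accuracy is well above the roughly 12.5% expected for eight balanced groups, but one error in five makes the profile an aid to identifying colonies rather than a stand-alone diagnosis, and single workers may fare worse. Overlapping heads or nonsignificant pairs would not justify merging species.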